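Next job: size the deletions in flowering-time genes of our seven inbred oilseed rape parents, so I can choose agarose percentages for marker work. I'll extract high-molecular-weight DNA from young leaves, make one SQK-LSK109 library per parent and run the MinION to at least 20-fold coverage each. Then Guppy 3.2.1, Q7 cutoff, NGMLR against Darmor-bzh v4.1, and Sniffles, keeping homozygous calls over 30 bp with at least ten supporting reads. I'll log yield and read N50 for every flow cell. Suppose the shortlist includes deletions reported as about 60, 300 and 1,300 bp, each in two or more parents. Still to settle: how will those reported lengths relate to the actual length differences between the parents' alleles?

Sniffles takes deletion length from the gaps in reads aligned across the site, and long reads will span all three sizes with ample flanking sequence. Could read errors invent or distort these calls? Errors will run at roughly 5–15%, but they are mostly substitutions and indels of a few bases. They can blur a breakpoint, but are very unlikely to produce the same 60 bp gap in ten or more reads from separate libraries, let alone a larger one. Kilobases of flank also generally distinguish the A and C genome copies, making misplacement an unlikely source of well-supported homozygous calls.

The reported lengths should therefore closely match the real differences between carriers and parents with the reference-type allele, roughly within ten bases for the smallest and a few tens for the larger two. That is ample for choosing gels. I'll use 2.5–3% agarose for the 60 bp deletion with amplicons of about 200–300 bp, 1.5% for the 300 bp deletion, and 0.8–1% for the 1,300 bp deletion.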